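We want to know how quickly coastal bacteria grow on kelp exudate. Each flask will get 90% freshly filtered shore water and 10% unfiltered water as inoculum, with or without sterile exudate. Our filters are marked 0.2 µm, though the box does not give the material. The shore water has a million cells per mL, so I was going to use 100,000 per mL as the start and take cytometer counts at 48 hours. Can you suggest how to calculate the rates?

Raise your expected start to about 190,000 cells per mL, then confirm it by counting each flask after mixing. Filtered coastal water usually keeps roughly a tenth of its prokaryotes, so your medium supplies nearly as many as your inoculum.

The estimate is 10⁶ × (0.1 + 0.9f), where f is the fraction passing. For an unidentified membrane, use 0.1 and allow 0.01-0.23. Because that range is only approximate, measure f for each batch by dividing the filtered count by the unfiltered count at your real filtration volume. Keep faint cells above the threshold, and don't subtract the medium as background.

Calculate daily growth as ln(48-hour count/measured start)/2. Using 100,000 would overstate every rate by about 0.3 per day. That offset cancels in the difference between treatments, but distorts absolute rates and their ratio.

Run uninoculated flasks with and without exudate, since the medium's cells can multiply. They are smaller and taxonomically different from those retained, so part of the response may come from them. For cleaner medium, try 0.1 µm and recount.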